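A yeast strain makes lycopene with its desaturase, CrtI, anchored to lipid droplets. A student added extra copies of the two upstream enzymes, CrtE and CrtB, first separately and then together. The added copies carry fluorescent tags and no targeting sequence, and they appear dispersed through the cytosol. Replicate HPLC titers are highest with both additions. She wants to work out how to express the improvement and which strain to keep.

The added enzymes stay in the cytosol. Occupied droplet area is the sum of each bound protein's copy number times its footprint. When several anchored enzymes push that sum toward the available area, one can displace another. That penalty varies between labs and is checked against the best single fusion.

Here the additions contribute zero area, so the ordinary comparison holds. Each titer equals the starting titer times the modification's effect, apart from culture noise. Divide each mean by the starting strain's mean, report confidence intervals, and keep the strain with both additions.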